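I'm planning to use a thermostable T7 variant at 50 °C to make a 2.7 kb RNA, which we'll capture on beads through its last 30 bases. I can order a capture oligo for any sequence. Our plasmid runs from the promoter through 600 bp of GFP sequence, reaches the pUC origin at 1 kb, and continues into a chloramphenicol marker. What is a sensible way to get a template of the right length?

Capture depends on the polymerase reaching the very end, and with this plasmid most of its journey would be through backbone. Regions that were never designed to be copied into RNA may harbour stop signals that go unrecorded.

The one I'd distrust is the origin. Ordinary T7 polymerase can lose about half of its transcripts there, probably to a terminator-like sequence. Your variant at 50 °C might stop more or less often. Any RNA that did end there would lack the capture site, and you might blame the beads for the poor recovery.

Build a template with no origin in the enzyme's path. The simplest way is to amplify 2.7 kb of cDNA, supplying a single T7 promoter on the forward primer. Keeping your plasmid would mean inserting at least 1.7 kb upstream of the origin. Try the new template at 50 °C, digest with DNase, and order the capture oligo once a denaturing gel shows one product of the right size.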